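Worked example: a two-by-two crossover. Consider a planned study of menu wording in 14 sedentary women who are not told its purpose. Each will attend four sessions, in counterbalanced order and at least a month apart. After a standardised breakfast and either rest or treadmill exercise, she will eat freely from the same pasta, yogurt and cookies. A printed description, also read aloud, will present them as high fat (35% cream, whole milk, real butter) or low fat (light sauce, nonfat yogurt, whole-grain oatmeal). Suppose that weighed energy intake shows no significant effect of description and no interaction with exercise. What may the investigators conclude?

I start by asking what differs between the high-fat and low-fat sessions apart from the wording. The women and the foods are the same, so energy density and actual palatability cancel. Breakfast is standardised, exercise is crossed with description, and counterbalancing with month-long gaps makes order or carryover unlikely to conceal a sizeable effect.

I next wonder whether identical foods might have left the women unconvinced. For that to explain the result, most would have to ignore or disbelieve the descriptions. Yet these are concrete, printed and read aloud, the purpose is concealed, and fat content is hard to judge against a meal tasted a month earlier. Wholesale failure seems unlikely to me. Besides, the study concerns menu wording, and wording that fails to persuade has still been fairly tested. Ratings of perceived fat would be needed only for the stronger claim that believing a meal is low fat leaves intake unchanged.

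The descriptions also convey healthiness and indulgence, especially through whole grain and real butter. Those impressions could pull intake in opposite directions, but they are part of the wording under test, so its net effect remains interpretable.

Precision sets the real boundary. With 14 women, the design has roughly 80% power for an effect of 0.8 standard deviations of the paired differences. If that standard deviation were 150 kcal, as a rough illustration, the confidence interval would extend about 87 kcal either way, and the interaction would be less precise still.

I would let the investigators conclude that these descriptions produced no detectable change in energy intake at this meal in these sedentary women, with no evidence that exercise altered the response. They should give the mean differences and confidence intervals, which show how large an effect can be excluded, while leaving smaller effects open.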